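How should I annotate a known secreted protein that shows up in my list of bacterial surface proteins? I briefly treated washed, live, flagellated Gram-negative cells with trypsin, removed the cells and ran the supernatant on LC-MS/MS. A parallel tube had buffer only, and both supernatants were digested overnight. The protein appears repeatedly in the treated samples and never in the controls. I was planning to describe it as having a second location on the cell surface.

Annotate it as "secreted, with protease-dependent recovery". A second location would follow only if secreted material contributed equally to both tubes, and you cannot assume that. During a short incubation, exported proteins such as FlgM can be undetectable unless trypsin is present with the cells. Your overnight digest makes poor digestion unlikely, but it cannot reveal protein that never reached the final supernatant.

Go back and label all hits as anchored, secreted or cytoplasmic, then compare treatments within those groups. For each strain and treatment, check whether your protein follows elongation factor Tu and ribosomal proteins. If it does, suspect lysis. If it does not, you still have not shown surface exposure.

The evidence for this behaviour is limited, and the mechanism is unsettled. If you need to pursue it, spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to see whether cleavage is required, and immunoblot pellets and supernatants to follow release. Meanwhile, do not claim a fold change, new synthesis or zero secretion from a blank control.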